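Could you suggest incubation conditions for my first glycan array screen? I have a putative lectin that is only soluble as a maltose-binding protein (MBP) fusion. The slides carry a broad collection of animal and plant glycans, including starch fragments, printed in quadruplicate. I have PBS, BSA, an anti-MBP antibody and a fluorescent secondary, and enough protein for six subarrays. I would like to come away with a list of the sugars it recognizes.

Put maltotriose in your buffers, because MBP itself binds starch fragments. The obvious blocker, 10 mM maltose, is about 10,000 times its Kd, yet it can leave the tag on maltotriose and longer maltodextrins. These printed ligands bind more tightly than maltose, probably helped by avidity. Free maltotriose competes about six times better.

1. Preincubate the fusion for 15 minutes in PBS, pH 7.4, containing 0.1% BSA, any required metal ions and **10 mM maltotriose**. Precomplex it with your antibodies in that buffer and apply it.
2. Include **1 mM maltotriose in every wash**, two with 0.01% Tween-20 and one without. Spin dry and scan.
3. Run equimolar MBP alone, identically detected, with and without competitor. Its maltodextrin signals should appear only without competitor. Confirm that your antibody recognizes ligand-bound MBP.
4. List only glycans positive in all four spots and negative with blocked MBP.

These concentrations are not optimized, so raise the wash maltotriose or use less protein if the control still binds. Blank starch spots cannot exclude α-glucan recognition, since maltotriose might inhibit your lectin too.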